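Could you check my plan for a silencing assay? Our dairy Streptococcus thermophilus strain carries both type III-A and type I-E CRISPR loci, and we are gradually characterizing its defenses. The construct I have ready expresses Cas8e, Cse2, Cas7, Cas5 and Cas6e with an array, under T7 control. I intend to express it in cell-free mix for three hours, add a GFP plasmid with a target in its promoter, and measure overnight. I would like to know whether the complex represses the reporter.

Keep your three-hour incubation. It would be risky with the type III-A Csm complex, whose repression can disappear when it is expressed ahead of the reporter. For that complex, you would start all plasmids together and target early in the transcript. The proteins you list, however, form type I-E Cascade, and the strain's other locus is absent from your reaction. Cascade blocks transcription by staying bound to DNA, and advance expression tends to strengthen its repression.

1. Confirm that the promoter target has a suitable PAM for your system, and prepare a nontargeting version of the array.
2. Include a target with a poor PAM. A head start can bring out modest repression at weak sites too, so this control shows how much of the effect depends on good PAM recognition. If it requires a separate reporter, give that reporter its own nontargeting reaction.
3. Set up the mix with effector plasmid, using 1 nM as a starting point. For inducible T7 expression, supply 0.2 nM polymerase plasmid and 0.5 mM IPTG. Calculate these for a final volume of 12 µL.
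4. Incubate for three hours at 29°C. Treat all controls identically, because extract loses capacity as it ages.
5. Add reporter to 0.5 nM, divide each reaction into two 5 µL wells, and record fluorescence for 16 hours at 29°C. Include wells of mix alone for the blank.
6. Express each endpoint as (targeting − blank)/(nontargeting − blank). Perform the experiment independently three times and apply Welch's t-test.

A low ratio at the good PAM, with a much higher one at the poor PAM, supports PAM-dependent repression by your complex. Whether the locus protects the living strain will need its own experiment, but your schedule suits the question you are asking now.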